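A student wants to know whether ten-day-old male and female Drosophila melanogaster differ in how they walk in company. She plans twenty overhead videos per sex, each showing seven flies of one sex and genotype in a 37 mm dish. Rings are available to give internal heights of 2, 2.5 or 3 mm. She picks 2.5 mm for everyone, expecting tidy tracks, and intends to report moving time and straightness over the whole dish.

Tracks record a fly's response to its enclosure, and one ceiling can affect the sexes unequally even when both can walk.

**Which ring should she use, and why?**
She should use 3 mm for both sexes. Dropping to 2 mm can shift female locomotion roughly half again as much as male locomotion, probably because females are bigger. That distortion would look like a sex difference, and she cannot assume 2.5 mm avoids it. The evidence is narrow, so she could check 3 mm itself against a taller ring.

**Will extra identity swaps spoil her comparison?**
They are unlikely to, because a swap merely reassigns track segments among flies of the same group. She should average over the seven flies, giving twenty observations per sex, and correct a few videos to confirm agreement. Mixed-sex dishes or individual histories would require full correction.

**What could whole-dish values miss?**
They can hide changes confined to the centre. She should mark where the wall's occupancy peak ends, about 3 mm inward, and report the two zones separately.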